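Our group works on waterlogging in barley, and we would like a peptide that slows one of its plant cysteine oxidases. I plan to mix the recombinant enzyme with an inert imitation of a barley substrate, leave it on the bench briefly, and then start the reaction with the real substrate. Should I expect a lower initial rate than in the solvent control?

It may be lower, but be prepared for an increase. Arabidopsis PCO4 held with unreactive RAP2.12 mimics runs several times faster than enzyme held without them, whereas adding mimic alongside substrate gives under twofold enhancement or none. Your barley enzyme may behave differently.

Try both orders side by side, each normalized to its own solvent control. Include newly diluted enzyme, with and without peptide, to help separate stimulation from protection during the wait. Fix any activity loss on the bench first, and keep your planned protocol if the orders agree.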